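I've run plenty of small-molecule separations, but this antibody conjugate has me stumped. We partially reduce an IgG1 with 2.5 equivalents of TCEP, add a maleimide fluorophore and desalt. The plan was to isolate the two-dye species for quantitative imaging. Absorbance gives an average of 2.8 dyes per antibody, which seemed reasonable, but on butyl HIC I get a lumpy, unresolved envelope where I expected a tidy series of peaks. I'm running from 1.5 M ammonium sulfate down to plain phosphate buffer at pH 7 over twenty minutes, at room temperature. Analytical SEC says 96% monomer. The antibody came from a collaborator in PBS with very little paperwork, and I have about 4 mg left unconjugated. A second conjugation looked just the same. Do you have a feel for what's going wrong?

My best bet is that the dye isn't hydrophobic enough to separate the species. Tidy HIC ladders come from greasy drug payloads, whereas sulfonated fluorophores shift retention very little, so loadings and positional isomers overlap. Alternatively, the antibody itself may be heterogeneous.

Run about 25 µg of unconjugated antibody on the same method. If it's lumpy too, ask your collaborator about its history and get a deglycosylated intact mass before using more. If it's sharp, check the conjugate by deglycosylated native MS. Mostly zero, two and four dyes means the separation is at fault. Abundant odd numbers suggest incomplete labeling, so use fresh maleimide at about eight equivalents per antibody, with 1 mM EDTA.

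For the separation, try your existing conjugate with a 40 to 60 minute gradient across the elution window, or a phenyl column. If that fails, try shallow ion exchange, which exploits the dye's charge. Dropping TCEP to 1 to 1.5 equivalents will favor two dyes over four, though it leaves more unlabeled antibody. Scout with 100 µg portions.

If you need a defined two-dye product, I'd spend the remaining antibody on site-specific labeling, such as transglutaminase after deglycosylation, followed by click chemistry. If you only need to compare intensities between samples, one batch with a known average loading will usually do.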